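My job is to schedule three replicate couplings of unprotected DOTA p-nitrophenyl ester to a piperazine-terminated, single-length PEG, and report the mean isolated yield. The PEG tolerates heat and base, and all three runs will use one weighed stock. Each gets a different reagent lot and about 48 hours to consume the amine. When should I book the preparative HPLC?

Polymer length variation would normally complicate the analysis, but this PEG has just one length.

My timetable does assume that material is collectable the moment its precursor vanishes. If some lingers in a convertible form, the isolated yield measures that form's abundance as well as coupling efficiency.

Small-molecule conjugates made with this reagent can retain one to three extra p-nitrophenyl groups on the chelator. Why is unknown, and the amount may depend on the lot. I suspect that PEG conjugates could too, which would lower my mean and might widen the scatter.

I'll book the column for the day after the amine runs out. First I'll check each mixture for additions of 121.02 to the product mass, spaced by 60.5 in doubly charged ions. Stirring at 70 °C for 3 hours converts the small-molecule adducts into product, so I'll try that on an aliquot. If the product grows at their expense, every affected replicate gets that treatment, still in its base, before HPLC.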